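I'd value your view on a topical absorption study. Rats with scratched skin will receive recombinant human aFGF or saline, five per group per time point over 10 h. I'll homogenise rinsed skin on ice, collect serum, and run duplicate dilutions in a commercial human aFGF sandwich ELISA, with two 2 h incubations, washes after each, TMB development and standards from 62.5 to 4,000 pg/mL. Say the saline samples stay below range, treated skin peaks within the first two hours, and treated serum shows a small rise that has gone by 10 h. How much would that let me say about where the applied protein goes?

I start with what the kit was built for, which is usually soluble human aFGF in serum, plasma or culture medium. It relies on the protein being accessible and on nothing else in the sample engaging the antibodies. Rat serum is a fairly close match, while wounded skin needs more thought.

Could related FGFs, insulin or the rat's own aFGF register as drug? They would have to supply much of the treated signal, yet equally scratched saline animals read below range. Treatment would need to induce a large, brief surge within two hours, which seems much less likely than detection of the protein just applied. Blocking would not show in those controls, but insulin is structurally unrelated, and other FGFs would have to occupy much of an antibody present in excess despite binding it weakly. I would dismiss both.

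I also wonder what the skin extract represents. Because aFGF binds heparan sulfate, some may be lost with the tissue debris, and some may stay on the wound surface despite rinsing. This could matter considerably for absolute amounts or claims about depth, but it would not create a treatment-dependent rise in serum. Spiking blank skin before homogenisation and re-extracting a pellet with high salt would indicate how much is being missed.

So I would take the pattern largely at face value: applied aFGF is taken up early at the scratched site, its extractable level then declines, and a little immunoreactive material reaches the circulation, becoming undetectable by 10 h. That supports local exposure with low, transient serum exposure. I could not give a percentage absorbed, since rapid clearance also keeps serum levels low, and that estimate needs an intravenous comparison. Nor would these measurements establish which skin layer it reached, whether it remained active, or which organs subsequently received it.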